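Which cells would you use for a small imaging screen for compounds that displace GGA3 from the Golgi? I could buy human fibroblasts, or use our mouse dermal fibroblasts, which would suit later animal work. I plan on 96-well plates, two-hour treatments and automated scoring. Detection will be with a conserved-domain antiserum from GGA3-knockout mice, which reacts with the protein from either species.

You are treating similar cells from two species as interchangeable, with a readout that must tell related proteins apart. But what an antibody reports depends on what is there to bind. In a simple model, the target's share of the signal is T/(T + rP), where T and P are the amounts of target and paralog, and r is the relative reactivity toward the paralog. As T nears zero, so does that share, even if r is small.

It happens that GGA3 is easy to detect in human fibroblasts and very hard to detect in mouse dermal ones, where GGA1 supplies a large P in the same compartment. Nobody can give you r for your fixed cells, but a mouse screen may well select compounds that move GGA1 and miss those that move only GGA3.

Buy the human cells, and validate them before plating the library. Immunizing a knockout doesn't make r zero, since tolerance to the remaining family members can fail. Run 25 µg of your line's lysate beside brain, probing for each GGA against roughly 2–8 ng of purified standard. Then set up wells with confirmed knockdown of GGA3 or GGA1. The Golgi signal should collapse in the first and persist in the second. If some of it depends on GGA1, try adsorbing the serum with purified GGA1, and repeat those wells before screening.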